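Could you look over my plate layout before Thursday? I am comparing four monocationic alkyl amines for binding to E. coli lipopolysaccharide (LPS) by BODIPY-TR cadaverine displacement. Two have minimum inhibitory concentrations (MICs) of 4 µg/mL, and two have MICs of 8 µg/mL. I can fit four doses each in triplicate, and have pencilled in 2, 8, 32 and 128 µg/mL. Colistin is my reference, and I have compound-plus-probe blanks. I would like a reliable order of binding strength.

Drop 32 and 128 µg/mL, because both risk falsely low readings. Amines like yours can respond strongly at a quarter of the MIC and then lose fluorescence from about double the MIC, even below their critical micelle concentration. The suspected cause is probe self-quenching in micelles made of amine and LPS together. Your blanks lack LPS and colistin does not turn downward, so neither would warn you.

1. Use 1, 2, 4 and 8 µg/mL for the less potent pair, and half those doses for the others.
2. Beforehand, titrate one amine to four times its MIC with identical LPS, probe, buffer and timing. The window has little evidence behind it, so find your own peak.
3. Calculate 100 × (F − F0)/(Fref − F0), with F for the sample, F0 for LPS plus probe, and Fref after adding 60 µg/mL colistin.
4. Move the doses down if a curve peaks early, or keep doubling if it is still low and climbing.
5. Order the compounds at matched molar concentrations on the climbing stretches. Show any points that fall beyond replicate error, but leave them unfitted.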